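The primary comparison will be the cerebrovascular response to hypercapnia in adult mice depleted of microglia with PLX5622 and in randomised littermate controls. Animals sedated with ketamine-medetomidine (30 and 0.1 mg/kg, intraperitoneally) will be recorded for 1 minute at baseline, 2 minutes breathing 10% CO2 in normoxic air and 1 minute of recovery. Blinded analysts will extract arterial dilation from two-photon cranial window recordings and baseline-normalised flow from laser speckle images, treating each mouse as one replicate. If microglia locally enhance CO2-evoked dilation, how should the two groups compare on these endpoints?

Medetomidine is an alpha-2 agonist that constricts cerebral vessels and lowers resting flow, so responses under this sedation may differ in size from those in awake mice. To obscure the comparison, it would have to nearly abolish CO2 reactivity or act very differently in the two groups. Both receive the same light regimen, and 10% CO2 is a strong stimulus that should produce clear dilation within 2 minutes. Each mouse is also measured against its own baseline. The sedation should therefore leave the direction of the difference intact.

If microglia locally enhance dilation, depleted mice should show a smaller percentage increase in arterial diameter and a smaller baseline-normalised rise in speckle flow than their littermates. Both responses should persist in reduced form, because CO2 and the accompanying fall in pH also act on the vessel wall directly. The two percentage changes need not match, since flow depends steeply on diameter and reflects the whole vascular network. We will average vessels within each mouse and report the group difference and confidence interval for each endpoint.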